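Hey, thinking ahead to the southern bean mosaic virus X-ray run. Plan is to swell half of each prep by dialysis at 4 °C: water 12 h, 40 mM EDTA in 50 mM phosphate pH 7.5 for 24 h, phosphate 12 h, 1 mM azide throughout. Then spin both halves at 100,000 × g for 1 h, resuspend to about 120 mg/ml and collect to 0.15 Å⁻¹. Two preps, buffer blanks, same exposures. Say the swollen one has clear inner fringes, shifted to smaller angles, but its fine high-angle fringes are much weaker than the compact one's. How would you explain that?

I start with the inner fringes: their shift says the particles have expanded, and their clarity says most are still shells of similar size. Fine fringes demand much closer agreement between particles. Taking your limit as q, a radial spread σ damps them by roughly exp(−2q²σ²). A spread of 5 Å on a radius near 160 Å leaves about 90% of the contrast at 0.05 Å⁻¹ but only a third at 0.15 Å⁻¹. Modest variability is enough.

Could the chelator run out, leaving a mixture? Even 120 mg/ml is only about 18 µM virus, or roughly 3 mM calcium at 180 sites each, against 40 mM EDTA plus the bath's reserve. Dialysis typically takes hours, so 24 hours should suffice. The phosphate step restores no calcium, so the particles should stay swollen provided it and the resuspension buffer remain at pH 7.5.

Could two days of handling damage them? Swollen particles are more vulnerable to proteases and nucleases, but purified virus kept cold with azide at modest ionic strength should largely survive. At roughly 100 S, whole particles pellet in about an hour in a typical fixed-angle rotor, while free subunits of a few S mostly stay behind. Wholesale breakdown would also weaken the inner fringes. Subtle nicking remains possible, but is a less likely main cause than the loss of contacts that EDTA is meant to produce.

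I'd therefore explain the pattern as an expanded, largely intact particle that is less precisely ordered. Removing calcium loosens subunit contacts and lets carboxylates repel, allowing variation in radius, shape and subunit position. The curve alone won't separate flexibility from static heterogeneity or a more diffuse shell boundary. Restoring calcium and lowering the pH in one aliquot should largely recover the fine fringes, confirming that the change belongs to the swollen state.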